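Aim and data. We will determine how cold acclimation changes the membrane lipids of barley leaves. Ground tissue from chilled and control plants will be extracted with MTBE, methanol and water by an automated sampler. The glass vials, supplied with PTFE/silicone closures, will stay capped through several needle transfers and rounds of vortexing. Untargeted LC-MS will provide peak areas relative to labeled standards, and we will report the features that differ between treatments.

Qualification before analysis. Silicone-backed closures handled this way release intense polysiloxanes, so we will first compare them with unbacked PTFE discs in blanks that undergo every puncture and vortex. We expect discs to lower the series spaced 74.019 Da apart more than 100-fold. Because discs do not reseal, we will measure evaporation by weighing a pierced solvent vial across the longest wait. If both blanks are high, we will inspect solvents, other vials and the LC. If discs lower the series sharply, all leaves will be extracted under discs, using a conical side-port needle to avoid coring.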